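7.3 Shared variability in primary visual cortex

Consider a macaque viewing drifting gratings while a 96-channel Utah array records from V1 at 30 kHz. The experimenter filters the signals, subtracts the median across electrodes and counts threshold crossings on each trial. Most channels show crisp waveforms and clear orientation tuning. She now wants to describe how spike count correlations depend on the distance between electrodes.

Neither waveforms nor tuning guarantee that these counts are suitable. The median removes only what the whole array shares. More local background remains, and it can carry electrodes 400 μm apart over threshold together. For Poisson-like counts with a fraction c of shared artifacts, the measured correlation is about c + (1 − c)r, so ten percent contamination nearly doubles a true r of 0.10.

The remedy is to whiten across channels before detecting anything. Take the filtered, median-subtracted voltages X, without dead channels, and factor their covariance as EΛEᵀ. Build W = E(Λ + εI)^(−1/2)Eᵀ, where ε just stabilizes the smallest eigenvalues. Flag events beyond 3σ in WX, then estimate the covariance again from the unflagged parts of X, so that it represents background alone. Rebuild W, transform the entire recording and detect negative crossings, starting at 6σ of the whitened background.

Support for this procedure is still qualitative, so verify it by plotting coincidences within ±0.5 ms against distance for both pipelines. The excess over chance should largely disappear while most channels keep their rates and waveforms.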